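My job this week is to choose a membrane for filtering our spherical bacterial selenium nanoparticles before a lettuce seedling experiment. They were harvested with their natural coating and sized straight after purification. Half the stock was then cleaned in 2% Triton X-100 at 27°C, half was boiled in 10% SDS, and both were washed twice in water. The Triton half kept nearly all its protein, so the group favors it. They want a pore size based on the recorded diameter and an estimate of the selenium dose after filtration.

That diameter predates the washes. Triton removes less of the lipid-rich cap than boiling SDS yet can cause more aggregation, so my filter could catch much of the dose. Nor can I trust SDS: even within one strain, diameter may stay unchanged or rise with cap loss, and nobody knows why. Laboratories disagree, so our material needs checking. I will compare both halves with untreated particles, assaying lipid, protein and carbohydrate, and separately measuring diameter, polydispersity and clustering by electron microscopy. Then I will choose the membrane and measure selenium in the filtrate.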